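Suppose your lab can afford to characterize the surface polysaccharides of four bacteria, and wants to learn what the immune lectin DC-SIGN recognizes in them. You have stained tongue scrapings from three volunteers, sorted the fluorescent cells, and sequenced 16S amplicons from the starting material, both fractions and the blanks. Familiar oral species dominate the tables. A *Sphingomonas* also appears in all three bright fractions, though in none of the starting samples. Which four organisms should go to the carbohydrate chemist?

A quick shortlist would contain four oral species and might omit your best source of ligand. *Sphingomonas* sounds like something from the water supply, and perhaps it is. But sorting can concentrate cells that were too rare to detect, and even a stray cell may be collected because it binds.

So make two lists. For taxa detected in every input and above 0.1% in at least two, multiply the proportion of bright events by the taxon's share of the bright fraction, divide by its input share, and average across volunteers. Taxa that recur only after sorting go on the other list, unscored, because any denominator would be your invention. Demote those that are similarly plentiful in blanks or in dim fractions of equal cell number.

Now culture candidates from both lists and titrate the lectin, with unstained and detection-only controls. The chemist gets strains whose staining falls with mannan and, separately, with 10 mM EGTA. If *Sphingomonas* passes, it qualifies. Whether it lives on anyone's tongue is another question, which needs evidence such as qPCR on the original scrapings.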